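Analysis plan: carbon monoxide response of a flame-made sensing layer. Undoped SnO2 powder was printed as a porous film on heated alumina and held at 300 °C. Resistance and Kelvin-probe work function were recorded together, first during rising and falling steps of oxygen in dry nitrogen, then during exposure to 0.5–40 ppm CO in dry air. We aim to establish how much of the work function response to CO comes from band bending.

We will use the oxygen steps as the band-bending calibration in the usual way.

That choice would need more caution with flame-made, undoped γ-WO3, where resistance and work function can be non-monotonically related during an oxygen series. Molecularly adsorbed oxygen is a possible, unproven cause, and the analyte's own slope at constant oxygen is then the better guide. Our layer shares the synthesis route, but it is SnO2, which shows classical band-bending behavior under these conditions.

1. We will plot resistance R and work function φ against oxygen, with the routine confirmation that both rise reversibly and that ln R is linear in φ.
2. We will fit ln(R/R_air) = Δφ/(m_ref·kT) to the oxygen points, taking dry air as the baseline and kT as 49.4 meV.
3. At each CO level, we will calculate band bending as qΔVs = m_ref·kT·ln(R/R_air).
4. Taking the bulk as unchanged, we will report the electron affinity change as Δχ = Δφ − qΔVs, with uncertainties from the fit and the probe noise.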